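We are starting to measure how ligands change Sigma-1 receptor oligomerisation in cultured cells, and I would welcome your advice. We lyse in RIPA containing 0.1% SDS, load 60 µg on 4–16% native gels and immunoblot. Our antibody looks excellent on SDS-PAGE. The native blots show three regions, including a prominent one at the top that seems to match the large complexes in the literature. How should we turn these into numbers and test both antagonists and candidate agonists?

Treat that prominent top region as probably non-specific until you have tested it. An antibody can be clean against denatured lysate yet bind other material on a native blot. Scoring that material as receptor exaggerates oligomers and makes drug responses look small. I suggest the following order.

1. Put wild-type and knockout lysates on the same native gel. This matters more than anything else. Accept a region only if the knockout removes it, however well its size matches published complexes.
2. Try about 25 µg alongside your usual 60 µg. Less protein reduces the top background, while more reveals faint oligomers. Use the higher load only if the regions remain distinct, and do not take fading as proof of background.
3. Expose intact cells to 2 µM BD-1047 for three hours. Expect this antagonist to strengthen the middle region markedly at the expense of the bottom.
4. When these controls agree, name the regions non-specific, oligomers and protomers, from top to bottom. The last may contain dimers. Without controls, the names remain provisional.
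5. Measure middle intensity O and bottom intensity P, and report O/(O+P) and P/(O+P) per lane. Avoid dividing by a separate denaturing blot, where antibody reactivity appears to differ.
6. Test agonists together with antagonist, against antagonist alone, because your buffer leaves little baseline oligomer to lose. Find a low antagonist dose that still works, starting around 0.05 µM, then titrate each candidate, with PRE-084 as a positive control. Affinities near 100 nM may call for a 100- to 1,000-fold excess.
7. Confirm agonism functionally, especially for lipids, which can perturb membranes at such doses.

This guidance rests on one cell line, antibody and buffer system. Large assemblies can be genuine after purification or gentler extraction, so bring back the knockout whenever you change conditions. Present your numbers as fractions surviving extraction, since they reveal neither stoichiometry nor the balance inside living cells.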